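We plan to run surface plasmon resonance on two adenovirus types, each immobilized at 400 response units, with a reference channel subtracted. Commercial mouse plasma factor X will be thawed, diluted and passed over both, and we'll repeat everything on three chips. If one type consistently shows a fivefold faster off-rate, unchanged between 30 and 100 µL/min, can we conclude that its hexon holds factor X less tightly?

Many reviewers would ask about rebinding, but equal, low loading and indifference to flow rate make that unlikely. I'm more concerned that you would credit the named ingredient with everything a purchased material does. Unlisted components act just as reproducibly as listed ones. Powder sold as the seaweed polymer fucoidan, for example, can be mostly other carbohydrates, whose properties are then reported as fucoidan's.

Plasma factor X can include enough of the protease Xa to distort readings on one adenovirus type while sparing another, conceivably by clipping capsid proteins. It might have created, widened or narrowed your gap on all three chips, so the conclusion wouldn't yet follow.

Block the Xa irreversibly with 125 µM GGACK for 30 minutes on ice, dialyze at 4°C into your calcium-containing buffer, and recheck the concentration. Verify inactivation with a chromogenic substrate. You will still need hexon-specific controls to assign any gap to hexon, but first measure both types with the treated protein, on surfaces that have never met the untreated stock.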